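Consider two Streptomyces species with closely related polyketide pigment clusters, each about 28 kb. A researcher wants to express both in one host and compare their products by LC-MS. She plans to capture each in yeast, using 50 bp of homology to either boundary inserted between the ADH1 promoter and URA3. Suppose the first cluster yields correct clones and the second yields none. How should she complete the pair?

The successful construct can stay, but the second needs a different vector. Short hooks fail on some Streptomyces clusters, probably because so little homology recombines poorly, although hook sequence or placement may be the cause instead. Lengthening them in position is ruled out by the roughly 130 bp allowed between promoter and gene. Abandoning counter-selection for long arms tends, with such clusters, to fill the plates with empty vector.

Both features fit when 1 kb arms surround the whole cassette, and most clones are then correct. The order is left arm, ADH1 promoter, short linker, URA3, right arm, in a backbone otherwise free of URA3. The arms match one genomic restriction fragment in their natural order and orientation.

The vector is opened at a unique linker site and introduced with digested genomic DNA into spheroplasts such as VL6-48N. Selection for the backbone marker on 5-FOA removes cells with recircularized vector and spares those in which the cluster has replaced the cassette. She should verify both ends and the middle by PCR, then transfer the two clusters to the common host.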